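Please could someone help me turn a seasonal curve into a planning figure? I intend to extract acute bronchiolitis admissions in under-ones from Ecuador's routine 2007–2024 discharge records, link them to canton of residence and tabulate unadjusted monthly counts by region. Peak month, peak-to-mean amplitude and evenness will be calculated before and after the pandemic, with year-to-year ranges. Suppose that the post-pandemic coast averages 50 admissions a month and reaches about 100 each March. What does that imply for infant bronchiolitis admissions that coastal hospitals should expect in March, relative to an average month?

The figure you need is the peak-to-mean ratio, which is 100 divided by 50, or 2. Unadjusted counts suit this purpose, because hospitals have to accommodate actual numbers of infants, and the infant population changes little between months.

It is reasonable to ask whether the March peak could come from record keeping. For that to explain it, coastal hospitals would have to record about twice their usual share of bronchiolitis admissions in the same month every year. Routine discharge records are completed for inpatients all year, and an infant ill enough to be admitted is unlikely to go unrecorded or undiagnosed on that scale. Bronchiolitis is also diagnosed clinically, so the count does not depend on seasonal viral testing. Some extra readiness to use the label in season could nudge the ratio, but a recurring doubling during the coastal rainy season fits a real respiratory virus peak much better.

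Use your post-pandemic year-to-year range to set the margin above the central figure, and scale each hospital's share to its usual caseload. March alone accounts for about one sixth of the roughly 600 annual admissions.

Coastal hospitals should plan for about twice the average monthly number of infant bronchiolitis admissions in March: around 100 across the region, or 50 more than in an average month.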